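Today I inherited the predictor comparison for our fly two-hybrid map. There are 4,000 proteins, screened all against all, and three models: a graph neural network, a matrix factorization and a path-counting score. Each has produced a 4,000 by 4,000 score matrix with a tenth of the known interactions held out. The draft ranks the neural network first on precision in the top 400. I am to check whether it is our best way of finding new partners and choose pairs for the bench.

Those matrices have a diagonal, and our screen could detect homodimers. Self-pairs can be positive tens of times more often than other pairs, so the lead might come from them alone. I can't assume that from the architecture, as the evidence on which models do this is thin. I need to look.

First I'll get the base rates. With S self-interactions and E interactions between different proteins, they are S/4,000 and E/7,998,000, the second denominator being N(N−1)/2. Their ratio tells me what guessing the diagonal is worth.

Second, I'll count self-pairs in each top 400, among the held-out hits, and in any confirmations we already have. Protein diversity is no substitute, because 400 self-pairs would cover 400 proteins and look admirably broad.

Third comes the comparison that decides the matter. I'll remove diagonal and training pairs from all three candidate sets and self-interactions from the held-out positives. Then I'll refill each list to 400 and recompute precision and area under the precision-recall curve. Any per-protein ranking will omit the protein itself.

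Fourth, homodimer prediction gets its own evaluation, against random self-pairs and self-pairs ordered by training degree, since self-interacting proteins tend to have more partners.

Fifth, I'll check the remaining predictions against a baseline that multiplies the two proteins' training degrees, stratify by degree, and see whether a few dense families supply the hits.

Sixth, bench pairs will come from the masked lists and run beside positive and random reference pairs. An unmasked retest would simply confirm real homodimers and preserve the bias. I'll report positives/(positives + negatives) by pair type, with counts and confidence intervals, listing autoactivators and failed tests separately.

If the network still leads off the diagonal, the draft's claim stands. If its lead vanishes, I'll credit it with predicting self-interaction, which is useful but answers another question.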